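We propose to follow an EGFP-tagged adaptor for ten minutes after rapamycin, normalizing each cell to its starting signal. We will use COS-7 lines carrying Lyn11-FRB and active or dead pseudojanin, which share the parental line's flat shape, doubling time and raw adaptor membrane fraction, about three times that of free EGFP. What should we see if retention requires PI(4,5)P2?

In reviewing this, I noted that both arms share an added component and are rescaled to a baseline containing it. Any loss that it caused would be invisible. Lyn11-FRB can cause such a loss, leaving less protein to release and potentially suggesting lipid independence.

For that to matter, however, starting localization must be depressed. These lines match their anchor-free parent and sit well above free EGFP, so the full range remains available.

Proceed as written. If retention requires the lipid, active enzyme should lower the membrane fraction, to about a third of baseline for complete release, while dead-enzyme traces stay level. Interpret this normally, as a test of retention over minutes.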